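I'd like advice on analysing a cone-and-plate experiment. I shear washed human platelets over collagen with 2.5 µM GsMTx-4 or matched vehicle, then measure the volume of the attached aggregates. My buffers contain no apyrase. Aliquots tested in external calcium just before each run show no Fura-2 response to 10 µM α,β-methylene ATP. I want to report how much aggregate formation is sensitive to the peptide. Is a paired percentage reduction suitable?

Go ahead with the paired reduction, calculating 100 × (1 − GsMTx-4 volume/vehicle volume) for each donor. Extra arms become necessary when P2X1 is functional, as it is in whole blood or apyrase-protected suspensions. There, your dose would trim P2X1 calcium signals by some 40%, and you would compare 1 µM NF449 plus peptide against NF449 alone to avoid counting that loss as mechanosensitive. Your apyrase-free platelets do not respond to a P2X1 agonist, so that route is already silent. Your two conditions are enough to measure the GsMTx-4-sensitive component.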